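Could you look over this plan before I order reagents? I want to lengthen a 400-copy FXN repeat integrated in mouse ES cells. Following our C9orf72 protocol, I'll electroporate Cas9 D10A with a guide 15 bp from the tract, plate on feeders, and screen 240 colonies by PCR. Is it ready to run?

You're carrying a method from one repeat motif to another. Different motifs can respond differently to the same DNA damage, for unknown reasons. Here, the nick that lengthens C9orf72 may do nothing to FXN, leaving you with 240 colonies of parental length.

I'd change the enzyme. One adjacent double-strand break leaves most FXN tracts unchanged, but can add 100–240 repeats in about 3% of clones. Precomplex 120 pmol of wild-type Cas9 with 230 pmol of guide, electroporate two million cells, and pick colonies ten days later. The evidence is thin and other labs' results are mixed, so check the yield on your first plate, alongside untreated subclones. Confirm candidates by long-read sequencing, and sequence both flanks, since small indels at the cut are likely.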